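**Advice to proteomics facility users**

Purifying the bacterial complex formate hydrogenlyase without oxygen is meant to protect its activity. It does, but under an atmosphere containing hydrogen nearly all of one loosely attached subunit is lost, possibly because hydrogen alters a metal site and weakens the contact.

Clearing rice leaves is meant to expose fluorescent cells deep inside. After brief fixation, however, some fluorescent proteins lose their signal during processing, possibly because too little fixative gets in. Cells that were positive are then scored as negative.

In both, preparation removes something vulnerable, and its absence gets blamed on the specimen.

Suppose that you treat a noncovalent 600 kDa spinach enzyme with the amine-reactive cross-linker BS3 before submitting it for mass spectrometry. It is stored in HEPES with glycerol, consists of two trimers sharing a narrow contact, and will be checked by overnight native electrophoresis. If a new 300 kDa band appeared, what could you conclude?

You could conclude only that some trimers travel separately in the gel. The narrow contact is your vulnerable feature, and chemical treatment followed by electrophoresis is your preparation. Dissociation could be overestimated and a usable sample thrown away.

This can happen with DSSO, possibly because lysine modification loosens an interface without bridging it. For BS3 and your enzyme, it is only a suspicion.

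Before discarding anything, run treated and untreated protein at similar concentrations through one size-exclusion column in physiological buffer. It must resolve 300, 600 and 1,200 kDa. If their elution matches, submit that peak. If extra species appear, send us only well-resolved hexamer fractions.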